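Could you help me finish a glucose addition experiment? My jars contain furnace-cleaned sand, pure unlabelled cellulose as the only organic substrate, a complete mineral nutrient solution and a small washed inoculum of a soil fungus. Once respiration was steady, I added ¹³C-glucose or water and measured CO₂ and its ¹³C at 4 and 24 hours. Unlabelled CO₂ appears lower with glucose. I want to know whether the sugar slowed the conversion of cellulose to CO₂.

Your cellulose contains no nitrogen. Carbon dioxide can mislead in soil, where microbes may respire glucose while degrading organic matter for its nitrogen, and that calls for parallel ¹⁵N pool dilution. Your fungus has no such nitrogen source to mine, so ordinary partitioning answers your question.

Taking A as atom% ¹³C, calculate unlabelled CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control). Subtract the water control at each time. If the difference is reliably negative across replicates, report that glucose reduced respiration of cellulose-derived carbon over that day.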